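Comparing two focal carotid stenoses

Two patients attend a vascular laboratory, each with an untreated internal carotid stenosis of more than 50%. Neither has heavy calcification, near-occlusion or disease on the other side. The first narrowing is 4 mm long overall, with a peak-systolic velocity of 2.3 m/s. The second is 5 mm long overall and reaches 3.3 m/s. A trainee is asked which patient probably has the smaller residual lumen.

A hasty answer that credited the faster jet to the extra millimetre would apply a real concern to the wrong lesions. Length begins to matter at roughly 7 mm. Beyond that, a longer stenosis tends to show a higher velocity for the same opening, and velocity should be modelled against total length divided by lumen area. Otherwise, extended plaques appear tighter than they are.

These narrowings measure 4 and 5 mm. They are almost equal in length, and both lie in the range where no such effect is apparent. The conventional reading therefore applies. The trainee should verify angle correction, confirm that each trace captures the fastest part of the jet, and see that the end-diastolic velocities point the same way. The second patient can then be reported as probably having the smaller lumen.

The 7 mm boundary is approximate, and findings on length vary between centres. Readers can test both locally by plotting the error in velocity-based area estimates against lesion length wherever reference imaging exists.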